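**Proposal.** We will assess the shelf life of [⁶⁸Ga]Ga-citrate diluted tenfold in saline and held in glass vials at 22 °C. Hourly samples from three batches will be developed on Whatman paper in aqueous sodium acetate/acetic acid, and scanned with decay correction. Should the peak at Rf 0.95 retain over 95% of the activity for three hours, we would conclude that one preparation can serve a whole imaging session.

**Review.** The claim rests on one peak, in a sample where the intact compound and its breakdown products may coexist. Material can change identity without changing position, and whatever does so is still scored as the original. A comparable overcount affects assays of reverse transcriptase jumping between templates. Jumps to the wrong template can give DNA of the expected length, so the gel band overstates the intended reaction.

Here the uncounted species would be released gallium. In the proposed system, free gallium can appear at both Rf 0.2 and Rf 0.95, the latter probably as an acetate complex. Only the slow portion would register as loss. The anticipated result would thus set an upper bound on purity, and could support too long a shelf life.

Please replace the paper with silica-impregnated iTLC-SG, developed in 0.1 M sodium acetate and 0.1 M acetic acid. This should leave free gallium near Rf 0.1 and carry citrate to 0.9. Experience elsewhere is not uniform, so first show that your generator eluate gives a single peak near the origin and no product-region activity. At each hour, also run an iTLC-SG strip in acid-citrate-dextrose solution A, and report the percentage remaining at its origin as colloid.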